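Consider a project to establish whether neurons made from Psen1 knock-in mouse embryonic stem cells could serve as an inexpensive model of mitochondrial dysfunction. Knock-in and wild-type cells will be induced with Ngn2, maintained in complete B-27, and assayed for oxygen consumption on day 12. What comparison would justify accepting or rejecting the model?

Each oxygen reading includes a non-mitochondrial component, N. From basal and maximal readings B and M, spare capacity is therefore S = (M − N)/(B − N), and the deficit is D = S(wild type) − S(mutant).

Both terms describe cells of a given age in a given medium. If antioxidants relieve a stress peculiar to mutants, D could approach zero despite a real vulnerability. Human presenilin-mutant Ngn2 neurons can lack a day-12 deficit in routine medium yet show one by day 20 in a reduced-antioxidant recipe. Agreement between laboratories is incomplete, and mouse cells need not follow suit, so D must be measured across media and ages.

On day 5, divide both genotypes between complete medium and Neurobasal Plus with 2% B-27 minus antioxidants, 1% GlutaMAX, 1% CultureOne, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP, 0.5 µg/mL laminin-511 E8 and 20 ng/mL each of BDNF and GDNF. Refeed every three days, determining D and cell counts on days 12 and 20.

Take the model forward in this recipe if D is repeatably positive and larger there while wild-type cells thrive. Otherwise, judge it in complete medium.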